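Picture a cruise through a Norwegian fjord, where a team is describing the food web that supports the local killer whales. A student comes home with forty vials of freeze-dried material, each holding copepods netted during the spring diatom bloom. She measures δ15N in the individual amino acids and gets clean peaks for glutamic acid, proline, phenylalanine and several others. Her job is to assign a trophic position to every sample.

Which equation should she reach for? Recall when the familiar one causes trouble. In whale tissue, the gap between glutamic acid and phenylalanine grows less with each feeding step than we assume, so a killer whale can come out about two levels too low. With whale skin, we would consider proline, although its performance varies and we would have to try it on animals of known diet.

But her vials hold copepods. Small marine consumers living on algae are just the sort of organism for which the conventional constants were established. The whales farther up the chain have no bearing on that.

So she goes ahead with TP = 1 + (Glu − Phe − 3.4)/7.6. Here 3.4‰ is the starting gap in algae, and 7.6‰ is how much it widens per step. She inspects her duplicates, propagates the uncertainty, and compares the answers with what copepods eat. She should expect about 2, or somewhat more if they also take protozoa, and she can report such values as they stand.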